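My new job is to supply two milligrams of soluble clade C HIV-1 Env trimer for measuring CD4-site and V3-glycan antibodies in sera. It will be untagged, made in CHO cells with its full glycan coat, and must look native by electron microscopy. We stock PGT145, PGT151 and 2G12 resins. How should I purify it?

Each resin sets an entry test, and things that pass one test often share other traits. Geneticists who keep only sites read successfully in nearly every genome lose the variable sites, and underestimate diversity. My column could likewise reject the trimers that these sera bind best, making the sera seem weak.

Column choice can change epitopes far from the capture site, probably through glycan selection, and microscopy won't show it. For one clade C trimer, apex-binding PGT145 yields less CD4-site and V3-glycan binding than the other two resins. Mine needs its own check.

I'll run one harvest in three portions, one per resin, with identical size exclusion. Then I'll survey the major epitopes by surface plasmon resonance at equal capture, and scale up whichever best preserves VRC01 and PGT121 binding.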